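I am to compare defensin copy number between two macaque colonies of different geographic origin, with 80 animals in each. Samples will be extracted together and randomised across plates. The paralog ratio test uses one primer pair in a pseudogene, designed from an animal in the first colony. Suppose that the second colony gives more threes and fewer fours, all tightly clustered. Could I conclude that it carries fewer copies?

A batch effect is the obvious objection, but joint extraction and randomised plates deal with that.

I am less comfortable that every copy must pass the same binding test before I can count it. Any such entry requirement excludes some sequences consistently, and they then look rare or absent. The same can happen when RNA switches are selected on a short tethering strand. Molecules that fold over their docking sequence wash away, however well they would have worked.

My primers are the tether, and a copy with an altered primer site is the molecule that can't dock. In the human assay, this makes a four read as a flawless three, and pseudogenes are particularly prone to such variants. For macaques it is only a suspicion, but the second colony could easily carry variants that the design never saw. I might publish a difference in sequence as a difference in dosage.

So I could conclude only that fewer copies amplify. I will type both colonies, tidy calls included, with two further primer pairs at separate sites in functional genes, each with its own reference locus. A true dosage difference should appear in all three assays. Hidden copies should show as animals reading one lower in the original alone. Until I have that comparison, each three goes into my table as "3 detected, 4 not excluded".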